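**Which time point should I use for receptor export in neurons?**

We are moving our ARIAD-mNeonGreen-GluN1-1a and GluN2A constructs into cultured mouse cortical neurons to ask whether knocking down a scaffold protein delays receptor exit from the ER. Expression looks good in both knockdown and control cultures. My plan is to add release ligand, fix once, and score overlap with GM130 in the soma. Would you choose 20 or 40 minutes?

**Best answer**

Possibly neither. In HEK293 cells, this subunit pair can be on the surface by 60 minutes without ever visibly concentrating in the GM130 compartment. If neurons behave similarly, normal and blocked export would score alike.

Support for that pattern is thin and findings are mixed, so pilot both readouts in control neurons. After adding 1 µM ligand, measure mean green inside versus outside the GM130 mask every 15 minutes for an hour. Include GluN1/GluN3A at 0 and 30 minutes, since it accumulates there in HEK293 cells. On sister coverslips, stain unpermeabilized cells for mNeonGreen at 0, 30, 60 and 120 minutes.

If surface signal climbs while the Golgi ratio stays level, use surface delivery, at 60 minutes if your pilot agrees. Divide each cell's background-subtracted staining by native green fluorescence, normalize to released controls, and analyze logs by knockdown and ligand. Aim for 50 or more cells per condition across cultures.

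Include unreleased neurons, and check internalization by antibody uptake. Tagged GluN1 alone may not be blank here, because neurons supply partner subunits.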